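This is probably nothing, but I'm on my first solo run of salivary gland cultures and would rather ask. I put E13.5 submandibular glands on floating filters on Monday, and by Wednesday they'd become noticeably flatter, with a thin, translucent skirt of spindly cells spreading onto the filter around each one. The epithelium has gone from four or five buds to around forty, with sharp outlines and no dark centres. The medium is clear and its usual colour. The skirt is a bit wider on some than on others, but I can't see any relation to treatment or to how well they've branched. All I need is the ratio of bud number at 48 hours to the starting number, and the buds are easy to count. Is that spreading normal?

Yes, that's normal. The skirt is the gland's own mesenchyme spreading onto the filter, and explants routinely flatten as they settle. Its width varies with how much mesenchyme came along at dissection and how the gland landed. Going from four or five buds to around forty, with crisp outlines, no dark centres and clear medium, means your cultures are doing well.

The spreading doesn't affect your ratio, and flatter glands are easier to count because fewer buds overlap. Go ahead as planned, with a few habits that keep the numbers tidy:

- Photograph every gland at 48 hours at the same magnification, so you can recount later.
- Use one rule at both time points for a bud that is partway through clefting, and consistently leave out the sublingual gland if it's attached.
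- Count with the treatment labels hidden. The multipoint tool in Fiji stops you counting a bud twice.
- Calculate each gland's ratio from its own starting count before averaging. Recheck those starting counts if you have pictures, since four versus five changes a ratio from ten to eight.

There's no need to trim or measure the skirt, or to exclude glands with a wider one. It sounds like a good first solo run.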